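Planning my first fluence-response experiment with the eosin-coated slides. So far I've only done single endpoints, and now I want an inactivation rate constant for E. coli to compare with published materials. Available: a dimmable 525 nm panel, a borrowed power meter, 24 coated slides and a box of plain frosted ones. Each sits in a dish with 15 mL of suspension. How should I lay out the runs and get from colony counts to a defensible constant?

Hold the irradiance constant, vary time, and sample each dish repeatedly. I'd spend three slides on a pilot, twelve on three independent days with two lit and two dark dishes each, and six on a half-irradiance check, leaving three spare. Include plain slides, lit and dark, every day.

Warm up the panel and map it at sample height, with the meter set to 525 nm and any lid in the beam. Start around 10 mW/cm², which delivers 36 J/cm² per hour. Use washed cells at about a million CFU/mL in PBS, mix gently and monitor temperature. Take seven 100 µL samples, including zero, spaced to cover about three logs if the pilot allows. That removes under 5% of the volume.

Plot ln(N/N0) against fluence and fit the straight portion, whose negative slope is k in cm²/J. If there's a shoulder, report its length separately or use a Geeraerd model. Leave counts below detection out of the simple fit. Fit each day separately and report the mean and confidence interval of the three values.

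Before fitting, correct for background loss by subtracting the dark coated slides' ln(N/N0) at each time. Cells may stick differently to bare frosted glass, so using it as the blank could bias k. Use the plain slides only to correct for light or heat damage, seen as extra loss in lit over dark dishes.

If half irradiance gives the same k, fluence is a fair basis for comparison. Report coated area, volume, depth and strain too, and check whether other papers use log10, which makes k 2.303 times smaller. Finally, check the buffer for leached eosin near 517 nm, since dissolved dye can inflate your constant.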